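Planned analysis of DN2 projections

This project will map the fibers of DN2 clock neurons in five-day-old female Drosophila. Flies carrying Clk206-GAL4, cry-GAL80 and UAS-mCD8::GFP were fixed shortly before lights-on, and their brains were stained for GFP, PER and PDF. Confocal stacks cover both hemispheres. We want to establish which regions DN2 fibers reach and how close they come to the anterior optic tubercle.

Every Clk206 cell type will remain a candidate until staining shows it lacks GFP, because cry-GAL80 can leave whole CRY-positive groups labeled. Expect s-LNvs and DN1as alongside DN2s.

After identifying somata by position and PER, we will first account for PDF-positive s-LNv fibers and for DN1a branches in the posterior lateral horn, around the calyx and beside the s-LNv tract. Remaining fibers will count provisionally as DN2, with inseparable overlaps unassigned. Independent, narrower drivers, themselves checked, must confirm the arbor, especially its endings near the tubercle.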